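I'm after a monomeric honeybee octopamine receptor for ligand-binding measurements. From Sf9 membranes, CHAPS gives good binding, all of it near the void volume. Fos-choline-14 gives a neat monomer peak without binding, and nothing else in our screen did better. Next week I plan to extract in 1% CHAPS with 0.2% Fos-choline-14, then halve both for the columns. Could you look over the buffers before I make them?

Change the proportions so that Fos-choline-14 matches or exceeds CHAPS by weight. Both of your buffers contain five times more CHAPS, which is likely to give you large complexes again. You can go far below the 0.5% at which CHAPS forms its own micelles, since it can protect binding as an additive in Fos-choline-14 micelles.

Treat membranes at 2 mg/mL protein with **0.25% Fos-choline-14, 0.1% CHAPS** and 1 mM PMSF for five minutes at room temperature, then pellet insoluble material at 100,000 × g for 45 minutes. For affinity and size exclusion, use **0.1% apiece**. Keep 50 mM HEPES (pH 7.4), 500 mM NaCl and 1 µM ligand present, along with cholesteryl hemisuccinate at a tenth of the detergent weight.

Judge success by binding in the monomer peak, and verify particle size in negative stain. These amounts were developed for melatonin receptor MT1 alone, so yours may need adjusting. If so, leave Fos-choline-14 unchanged and titrate to the minimum CHAPS that retains binding.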